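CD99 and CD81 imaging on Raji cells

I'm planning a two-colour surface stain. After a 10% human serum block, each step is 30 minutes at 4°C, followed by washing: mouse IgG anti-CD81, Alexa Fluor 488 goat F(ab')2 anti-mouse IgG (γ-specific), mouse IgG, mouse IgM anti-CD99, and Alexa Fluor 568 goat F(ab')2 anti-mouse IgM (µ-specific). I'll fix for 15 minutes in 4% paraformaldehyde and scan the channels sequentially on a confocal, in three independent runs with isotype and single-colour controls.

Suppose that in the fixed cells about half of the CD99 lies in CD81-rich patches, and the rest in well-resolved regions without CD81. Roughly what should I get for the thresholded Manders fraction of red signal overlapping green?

My first thought is that both primaries come from mice, so a secondary could put both colours on one protein. Two-colour indirect staining usually relies on different host species, but what it really needs is distinguishable antibodies, and γ and µ heavy chains provide that. The green secondary is also washed away before the IgM arrives, and the mouse IgG step fills its spare binding arms. To lift the overlap from 0.5 to 0.7, roughly 40% of the red signal would have to be misplaced onto CD81. That is implausible with these reagents, and a control omitting only anti-CD99 would reveal it.

I also wonder about the cells, since routine staining assumes a surface that ignores antibodies and carries no immunoglobulin. Raji cells are human B cells, with Fc receptors and potentially some surface IgM. The serum block and F(ab')2 secondaries deal with Fc binding. The anti-mouse µ reagent could recognise human IgM, so I would choose one adsorbed against human proteins, but binding strong enough to matter would be obvious in the isotype control.

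Finally, I am used to thinking of a stain as recording a fixed pattern, whereas these membranes are alive during labelling. Cold largely stops capping and internalisation, but crosslinking antibodies can still gather proteins into patches. That matters if I want to infer their arrangement on untouched cells. Here, though, the supposed distribution is the one in the fixed cells, so any patching is already included, and the CD81-free regions are resolved well enough that blur should add little.

I would therefore expect a thresholded Manders fraction of about 0.5 for red overlapping green, roughly 0.4 to 0.6 depending on thresholds and patch edges. The reverse fraction need not match, because it depends on how much CD81 lies outside the shared patches.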